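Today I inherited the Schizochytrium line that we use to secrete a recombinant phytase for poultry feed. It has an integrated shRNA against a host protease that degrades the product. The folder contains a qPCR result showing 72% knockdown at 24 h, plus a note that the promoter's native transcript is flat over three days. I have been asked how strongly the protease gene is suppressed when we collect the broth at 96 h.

I can't simply reuse 72%, because silencing in this organism wears off with culture age even when that native transcript is flat. It lacks RNA-dependent RNA polymerase, so missing amplification could be why. I'll check that none was engineered in, then take the roughly 20% that this polymerase restores at 96 h as my working discount. Subtracting 20 points leaves 52%, while dividing by 1.2 leaves 60%. I'll report 52–60% as provisional, since I trust the direction more than the amount, and request harvest qPCR against the parent on the next run.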